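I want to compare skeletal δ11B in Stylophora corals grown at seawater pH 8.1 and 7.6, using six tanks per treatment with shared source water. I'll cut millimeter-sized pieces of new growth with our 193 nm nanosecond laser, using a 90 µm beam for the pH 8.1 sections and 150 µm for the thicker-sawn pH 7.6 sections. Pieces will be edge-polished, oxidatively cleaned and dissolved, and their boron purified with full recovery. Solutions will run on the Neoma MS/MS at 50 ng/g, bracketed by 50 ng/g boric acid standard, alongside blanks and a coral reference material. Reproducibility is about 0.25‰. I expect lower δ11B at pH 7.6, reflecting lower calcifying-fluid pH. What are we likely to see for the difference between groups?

Let's start with the boron entering the skeleton. Shared source water gives both groups the same starting isotope composition, and aragonite mainly takes up borate, which gets lighter as pH falls. Sampling new growth ties that signal to the treatment.

Next comes the laser, which gives me pause because beam size tracks treatment exactly. Ablation can fractionate boron between vapor and debris, but you're analyzing the solid left behind. Could that be altered? Heat from a nanosecond pulse travels well under a micron during the pulse, so I'd expect a damaged rim of a few microns, plus redeposited material. Even a 5 µm rim around a millimeter piece is only about 2% of it, and shifting that by a generous 10‰ moves the whole by 0.2‰. Then you polish the edges off, so the beam difference has no real route into the result.

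After that, oxidative cleaning removes organics, and dissolution erases any difference in section thickness. Purification could separate the isotopes, but full recovery rules that out. At the instrument, both groups are purified solutions matched to the standard's concentration, with blanks and the coral reference covering contamination and accuracy.

So how big is the signal? Seawater borate drops about 4‰ between pH 8.1 and 7.6. Stylophora regulates its calcifying fluid, though, so I'd expect an internal decline of perhaps 0.1 to 0.2 units from around 8.5. The borate curve is steeper there, about 1.5‰ per 0.1 unit, giving a shift many times your 0.25‰ reproducibility. Tank variation is still unknown, but even a standard deviation of 1‰ gives a standard error near 0.6‰ on the difference with six tanks each.

I'd expect the pH 7.6 corals to come out roughly 1.5 to 3‰ lower, reflecting lower calcifying-fluid pH, and I'd run it as planned.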